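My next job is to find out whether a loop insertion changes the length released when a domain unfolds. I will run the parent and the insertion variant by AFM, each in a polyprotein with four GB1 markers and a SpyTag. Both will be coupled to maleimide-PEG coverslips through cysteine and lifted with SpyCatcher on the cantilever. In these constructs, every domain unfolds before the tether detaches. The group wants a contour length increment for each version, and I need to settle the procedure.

The usual approach is to pick up covalently and fit the sawtooth, and its flaw is the force ceiling. Experience at the bench with maleimide-thiol anchors is that SpyTag/SpyCatcher tethers do not get as high as those held by the reversible Fgβ/SdrG handle, which goes beyond 2 nN. That would hurt if I needed the highest forces, for example to open a very strong domain that the tether might not outlast.

Here, however, all the domains have opened by the time the tether lets go. An increment comes from the curves on either side of an unfolding event, and I will already have both. Making the last peak taller cannot change the spacing between earlier ones, so recloning with another handle would give me the same answer.

I will accept single tethers with four GB1 steps of about 18 nm plus the test domain's step. I will fit each rising branch with a worm-like chain model, subtract successive contour lengths, and compare the increments for parent and variant. The SpyTag constructs stay as they are.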